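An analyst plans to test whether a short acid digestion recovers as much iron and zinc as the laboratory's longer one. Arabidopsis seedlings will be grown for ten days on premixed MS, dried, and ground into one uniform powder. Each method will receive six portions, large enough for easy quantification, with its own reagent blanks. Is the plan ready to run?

Stray metal from acids and vessels is the obvious concern, but the separate blanks will account for it. Less obviously, metals are being measured in plants raised on a proprietary mixture, and undeclared components can make results follow the supplier. Citrate in an MS premix can lower seedling iron and alter zinc differently among genotypes.

That distorts a conclusion when the question concerns how much metal the plants accumulate. Here it concerns how much two methods recover from identical tissue. Citrate may well change the powder's metal content, but it does so before the portions are weighed, and both methods start with the same amount.

The plan can run as written. The analyst should use the premix, subtract the blanks, and report the short-to-long recovery ratio for each metal.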